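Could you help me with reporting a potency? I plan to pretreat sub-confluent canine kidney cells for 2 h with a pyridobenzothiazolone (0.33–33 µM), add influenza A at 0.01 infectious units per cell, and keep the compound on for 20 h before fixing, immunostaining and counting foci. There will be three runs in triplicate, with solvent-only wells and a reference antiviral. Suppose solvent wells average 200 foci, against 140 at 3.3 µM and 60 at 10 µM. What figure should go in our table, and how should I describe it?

Your counts are 70% of control at 3.3 µM and 30% at 10 µM. Interpolating on a log scale puts 50% inhibition at their geometric mean, about 5.7 µM.

What could undo an antiviral interpretation is toxicity, because sub-confluent cells that die or stop working also yield fewer foci, and neither of your controls tests for that. Cell loss alone would have to be substantial to remove 70% of foci, so a nuclear counterstain should reveal it. Subtler damage needs a viability assay on uninfected cells at the same density and 22 h exposure.

The number itself holds as a focus-reduction potency. Fit each run's full curve and report the geometric mean of the three values with a confidence interval, which should come out near 6 µM. Describe it as “EC50, the concentration reducing influenza A foci by 50% relative to solvent, with 2 h pretreatment and continuous exposure for 20 h after infection (MOI 0.01).” Put the measured CC50 beside it before calling the activity selective.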